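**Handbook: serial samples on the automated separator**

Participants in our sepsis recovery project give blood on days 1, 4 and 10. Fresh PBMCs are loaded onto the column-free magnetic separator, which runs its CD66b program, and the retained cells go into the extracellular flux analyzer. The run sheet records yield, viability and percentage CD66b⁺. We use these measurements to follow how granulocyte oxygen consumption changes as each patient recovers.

1. Stain input and product for CD14, CD66b and viability at every visit. Beads can also retain CD66b-low CD14⁺ monocytic cells, which pass the purity check.
2. Count both subsets on a CD66b/CD14 plot of live singlets, including monocyte scatter. Shifting proportions could mimic changing granulocyte respiration.
3. Deplete CD14⁺ cells before selecting cells for the analyzer, because it averages everything in the well.
4. Confirm that the final product is CD66b-high CD14⁻. Evidence across separation systems is lacking, so ours needs its own check.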